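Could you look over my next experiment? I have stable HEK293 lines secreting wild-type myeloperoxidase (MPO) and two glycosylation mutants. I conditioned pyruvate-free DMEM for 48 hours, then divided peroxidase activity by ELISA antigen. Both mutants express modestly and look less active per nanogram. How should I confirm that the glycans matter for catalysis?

Your ratios may reflect hydrogen peroxide in the medium, which irreversibly inactivates MPO to a different extent in each line. The ELISA still counts that dead protein.

Repeat the conditioning in complete medium with catalase, shielded from light and renewed daily. Titrate from about 0.5 µM to one dose at which specific activity plateaus in all three lines. Add another 50 nM at harvest. Catalase consumes assay peroxide, so capture MPO on antibody-coated plates and wash before adding TMB. Run the ELISA in separate wells. Suspect the glycans only if the deficit persists.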